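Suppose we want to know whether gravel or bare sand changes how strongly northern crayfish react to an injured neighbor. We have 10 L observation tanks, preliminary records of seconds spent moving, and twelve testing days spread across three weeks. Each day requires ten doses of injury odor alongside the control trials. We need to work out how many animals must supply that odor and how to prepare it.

Start with what produces a measurement. A crayfish slows according to its substrate, that day's conditions, its own temperament and the chemicals released by the donor. With a new donor daily, donor and day always change together, so their effects cannot be separated. A single mixture makes the donor contribution constant.

That mixture must last three weeks. Although the cue is reported to decay within hours unfrozen, promptly frozen wound rinse retains activity for about a month. Daily killing is therefore unnecessary.

Next comes yield. Chill three donors of mixed sex for ten minutes and kill them by midline splitting, without chemical anesthesia. Cutting through both claw palms and three abdominal joints exposes ten faces per animal. At 10 mL of water per face, each donor gives 100 mL, equivalent to ten donors per liter.

The concentration an animal experiences follows from this formula:

Exposure = donors per liter of working solution × dose volume ÷ tank volume.

Undiluted rinse gives 10 × 0.020 ÷ 10 = 0.02 donors per liter. Expect a full response down to about a hundredth of that, and no detectable response at a thousandth. Tenfold dilution thus leaves a margin and turns 300 mL into 150 doses. Three donors cover our 120 doses, replacing twelve.

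Accordingly, filter and pool the rinse and immediately store fifteen 20 mL aliquots at −20°C. Thaw one daily, make it up to 200 mL, and deliver each 20 mL dose within about 5 cm of the subject. Discard the remainder after about 3.5 hours.

Finally, laboratories disagree about freezing, and a saturating dose can conceal partial decay, so distribute water controls across all three weeks. Only moving animals can slow down, so add food odor before both five-minute observations and require at least 30 seconds of baseline movement. Calculate (after − before)/before for time moving, and check that cue scores stay below water scores.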